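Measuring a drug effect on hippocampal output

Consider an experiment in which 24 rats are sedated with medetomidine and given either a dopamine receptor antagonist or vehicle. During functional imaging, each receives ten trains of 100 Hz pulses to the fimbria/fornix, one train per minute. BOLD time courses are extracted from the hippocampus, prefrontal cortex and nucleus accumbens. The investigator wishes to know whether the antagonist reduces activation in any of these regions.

Before averaging, classify each session, blind to treatment, by whether its first hippocampal response recovers promptly or stays elevated. Expect about half to stay elevated, probably through afterdischarges. These sessions also respond differently much later, so discarding train one cannot stop an uneven mixture from imitating a drug effect.

Apply the label to every region, average trains five to ten per rat, and compare treatments within a class. Report class counts and the pooled comparison too, since the drug might alter class membership. The evidence comes from small groups, so confirm afterdischarges electrically where possible.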